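Why might a count fall short when nothing is missing? Yeast lacking a wall-cutting enzyme stay attached after division in rich broth. A cytometer records each cluster once, and so reports too few cells, each apparently carrying too much signal.

Likewise, grouping neural responses to discover how many variables they encode tends to give too few, probably partly because related groups blend. Nothing physically sticks there, but again the method cannot tell several from one.

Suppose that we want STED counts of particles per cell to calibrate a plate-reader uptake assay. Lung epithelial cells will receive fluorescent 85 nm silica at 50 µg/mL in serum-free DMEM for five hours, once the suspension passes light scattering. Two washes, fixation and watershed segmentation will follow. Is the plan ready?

Match the parts first.

| Case | Unit wanted | Object counted |
|---|---|---|
| Yeast | Cell | Cytometer event |
| Neurons | Response class | Cluster |
| Silica | Particle | Spot |

Merged spots would make the calibration assign too much fluorescence to each particle. In fact, the outcome can be worse. Without serum, silica that passes bulk sizing can agglomerate on membranes into micrometre-sized lumps, which survive washing, saturate the detector and cannot be segmented.

The plan therefore needs two changes. Dilute the particles freshly into DMEM with 10% fetal bovine serum, for both assays. Then verify dispersion in images of exposed cells, expecting an average of roughly 100–350 discrete spots per cell and no large surface clumps.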